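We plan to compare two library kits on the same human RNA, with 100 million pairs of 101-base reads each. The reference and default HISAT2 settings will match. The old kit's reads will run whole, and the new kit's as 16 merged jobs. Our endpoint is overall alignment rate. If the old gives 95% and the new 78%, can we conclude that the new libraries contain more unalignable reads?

Your two arms divide the work differently, which matters when software carries information from one record to the next. HISAT2 remembers splice sites, and separate jobs report some multimapped reads as unique, probably because each misses junctions that would reveal other placements.

To mislead you, though, that has to move your endpoint appreciably. Overall alignment rate counts a read whether it maps once or several times, so transfers between those categories leave it alone. With data like yours, splitting raises the rate by less than a tenth of a percentage point, whereas you are supposing a fall of seventeen points.

So yes, that result would mean that the new libraries contain more unalignable reads. Run the jobs as planned and compare the rates directly.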